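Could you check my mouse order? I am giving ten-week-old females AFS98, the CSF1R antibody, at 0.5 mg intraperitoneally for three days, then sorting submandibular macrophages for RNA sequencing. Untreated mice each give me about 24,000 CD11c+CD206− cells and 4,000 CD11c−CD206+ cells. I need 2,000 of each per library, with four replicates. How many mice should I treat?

Your CD206+ cells start six times scarcer, and their response is the less predictable one. Both subsets need CSF1R to develop, but established cells can tolerate brief blockade differently. Expect marked CD11c+ loss. CD206+ cells can be relatively spared at lower intravenous doses or markedly depleted at higher intraperitoneal doses. Labs differ for untested reasons, so your regimen needs its own check.

Budget for losing both, provisionally retaining 0.1 of each. Mice per replicate equals required cells × safety factor ÷ (baseline × retention), rounded up. With a safety factor of 1.5, you need two mice for CD11c+ cells and eight for CD206+ cells. Take the larger number, giving 32 treated mice overall.

Before ordering, pilot a few treated and isotype mice. Count each subset per gland, since percentages can rise without expansion. Stain sections for IBA1 and CD163 to distinguish depletion from poor extraction.

Then recalculate. If CD206+ retention were 0.8 and CD11c+ retention stayed at 0.1, CD11c+ cells would become limiting, and eight treated mice would cover all four replicates.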